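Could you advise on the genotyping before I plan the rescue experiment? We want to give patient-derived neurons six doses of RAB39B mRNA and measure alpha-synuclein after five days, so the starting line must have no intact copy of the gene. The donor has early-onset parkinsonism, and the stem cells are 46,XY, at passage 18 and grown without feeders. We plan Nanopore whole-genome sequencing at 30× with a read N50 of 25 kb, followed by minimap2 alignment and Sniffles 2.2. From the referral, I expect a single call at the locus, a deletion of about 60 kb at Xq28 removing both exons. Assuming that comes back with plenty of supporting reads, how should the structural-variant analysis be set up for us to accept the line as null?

What would a well-supported deletion call actually tell me? It would show that the two flanks are joined in many DNA molecules. Your experiment needs something stronger, which is that the sequence between them is absent from the whole culture.

Could a second X supply the gene? The line is 46,XY, so there is no ordinary second allele. Could feeder DNA confuse the result? There are no feeders. Is coverage too thin? The single X should receive half of 30×, or about 15×, and 25 kb reads need only cross the junction, not span the 60 kb.

Could I then get the same call with RAB39B still present? I could, if the segment had moved elsewhere or a duplicated copy survived. Distal Xq28 contains large repeats that promote rearrangement, so this is a risk, although nothing here shows it has happened. Reads from a displaced copy would still align to the reference gene, while its new junctions might be filtered out or reported elsewhere. A minority of intact cells could likewise hide behind a convincing call.

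What separates these cases? A true null has no reads carrying the exons, whereas a copy retained in every cell should give roughly normal X depth. Could filtering produce a false gap? It could if it discarded ambiguous alignments, so I would count those too, distinguishing any RAB39A matches by their surrounding sequence.

So how would I set it up? I would run minimap2 with the Nanopore preset against the complete reference and Sniffles genome-wide, then accept the line only if the junction is uniquely anchored and both exons lack genuine reads, including supplementary and low-quality alignments, beside normally covered flanks. Because 15× could miss a small intact population, I would also run PCR for both exons on the cells you will differentiate, with a diluted wild-type control.

I am fairly confident you will find a simple null, but the call alone cannot establish it.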